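**Weak signals and poor access**

It is tempting to dismiss a fatty acid as irrelevant when feeding it to lipid-deficient nematodes fails to prevent their developmental arrest. Yet the same dose, supplied as the methyl ester, can work. The ester possibly crosses membranes more readily, in which case the negative result reflects uptake alone.

Kidney imaging invites a similar mistake. Calcium dye placed beneath the organ's capsule fills the proximal tubules but leaves collecting ducts nearly dark, probably through poor access, so active cells appear silent. In both examples, a weak response says little until the reagent is known to have arrived.

**Worked case**

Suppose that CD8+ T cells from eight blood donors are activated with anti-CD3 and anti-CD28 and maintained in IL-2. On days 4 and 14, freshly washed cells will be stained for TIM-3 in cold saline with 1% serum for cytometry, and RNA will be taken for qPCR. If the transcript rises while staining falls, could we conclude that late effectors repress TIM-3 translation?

The RNA comes from broken cells, but the protein is measured on whole ones. Cold saline leaves the plasma membrane sealed, so the interior, like the unloaded duct, stays dark whatever it contains. Protein will be underestimated, and a translational block might be invented to explain the shortfall.

The analogy cannot tell us which harvest suffers more. It is a particular property of these cultures that late effectors house much of their TIM-3 internally, so total protein can rise with the mRNA while surface protein falls.

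Measure the two side by side. Stain duplicate aliquots on ice, fix for 15 minutes in 2% paraformaldehyde, and permeabilise, starting with 0.1% Triton for five minutes. Block with serum and restain one aliquot with the same conjugate, titrated against negative cells. Calculate background-subtracted fold changes for each, and verify the total by whole-cell immunoblot. If it rises in step with the transcript, there is no repression to explain.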